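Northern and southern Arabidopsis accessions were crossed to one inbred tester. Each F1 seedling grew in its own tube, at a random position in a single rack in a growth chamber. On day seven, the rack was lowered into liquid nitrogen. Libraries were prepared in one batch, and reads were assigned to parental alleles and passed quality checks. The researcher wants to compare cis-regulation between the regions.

**1. When can harvesting distort allelic ratios?**

It can when samples are taken successively and the alleles respond differently to changing conditions. Groups then need interleaving, with order included in the model.

**2. Does that apply here?**

No. The whole rack froze at once, so there is no collection order to model, and growing positions were random.

**3. How should the comparison be made?**

Fit the usual precision-weighted model, log2(accession count/tester count) = region, for each gene, and control the false discovery rate. Read the differences as support for cis-regulatory divergence in seedlings under these chamber conditions.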